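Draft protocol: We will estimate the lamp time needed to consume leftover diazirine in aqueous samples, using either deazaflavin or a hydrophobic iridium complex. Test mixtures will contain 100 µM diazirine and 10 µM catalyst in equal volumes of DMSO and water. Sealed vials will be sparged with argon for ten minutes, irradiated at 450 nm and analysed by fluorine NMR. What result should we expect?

**Comments.** Oxygen quenching will occur to most readers, but sealing and sparging already address it. Less conspicuous is the use of one test mixture for two very different agents. Performance under borrowed conditions can fall well below performance in actual use. Soil bacteria screened on a single carbon source illustrate this, since strong producers of iron-scavenging molecules can look feeble on the wrong food.

The ill-suited medium here is the solvent, which is there to keep iridium dissolved. Expect iridium to finish within about 15 minutes while deazaflavin leaves some diazirine behind. You would then overestimate the time deazaflavin needs in buffer, where about five minutes can suffice.

The shortfall arises because irradiated deazaflavin makes dimethyl sulfone from DMSO, which speeds the catalyst's breakdown. Please revise as follows.

1. Combine 980 µL of phosphate-buffered saline, pH 7.4, with 10 µL each of 10 mM diazirine and 1 mM deazaflavin in DMSO. Add no further DMSO.
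2. Retain the original solvent for iridium, and report that its timing applies to that mixture.
3. Sparge as drafted, and irradiate for 1, 2, 5 and 15 minutes.
4. Measure conversion against a dark control, and take deazaflavin's lamp time from the buffer series.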